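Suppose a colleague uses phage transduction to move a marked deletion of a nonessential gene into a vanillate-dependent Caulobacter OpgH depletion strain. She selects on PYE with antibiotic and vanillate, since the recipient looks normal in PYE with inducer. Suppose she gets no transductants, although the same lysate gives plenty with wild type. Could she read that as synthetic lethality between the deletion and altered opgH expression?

That reading is premature. OpgH depletion strains can fail to be recovered on PYE yet be obtainable on M2G minimal medium, even though the finished strain grows normally in PYE with inducer. The observation is unquantified and unexplained, but it is reason to return to M2G whenever another allele is added. Her recipient's health does not clear the medium.

She should repeat the transduction alongside a neutral marker moved into the same depletion recipient. She should split each between PYE and M2G at 30°C, with identical antibiotic and 0.5 mM vanillate, because depletion kills on either medium. After allowing for slower growth on M2G, she should genotype about 24 colonies per medium, where available.

Verified transductants on M2G would show that the combination is viable. If only the neutral marker comes through, she should check complementation and whether the incoming allele is harmful in this background. If the neutral marker also fails, the procedure needs attention. She should withhold the claim of synthetic lethality and run this comparison first.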